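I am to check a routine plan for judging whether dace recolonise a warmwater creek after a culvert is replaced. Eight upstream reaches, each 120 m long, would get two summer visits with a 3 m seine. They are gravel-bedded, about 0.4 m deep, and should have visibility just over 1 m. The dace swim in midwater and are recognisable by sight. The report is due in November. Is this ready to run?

What bothers me is that a verdict of failure would rest entirely on not catching something. Any method that requires capture can return nothing while the target is present, and it's easy to overlook this when the conditions seem to rule out simply looking. I need to ask how both methods fare under those conditions.

I imagine the haze is why the net was chosen. Yet reduced clarity lowers seine detection as well, and this depth helps a snorkeler while doing nothing for the seine. Perhaps dace slip around the net, though nobody should treat that as established. If detection were 0.3 per visit, purely for illustration, two independent visits would miss 49% of occupied reaches. We could call a working culvert a barrier.

I won't approve it as written. Snorkeling tends to detect dace better even near 1 m visibility, so I'll make it the main method. We will measure horizontal visibility on arrival, then search upstream in good daylight at about 2 m per minute, which is an hour per reach. I'll retain at least two visits, log clarity, depth, velocity and temperature, and reserve capture for visibility below 1 m.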